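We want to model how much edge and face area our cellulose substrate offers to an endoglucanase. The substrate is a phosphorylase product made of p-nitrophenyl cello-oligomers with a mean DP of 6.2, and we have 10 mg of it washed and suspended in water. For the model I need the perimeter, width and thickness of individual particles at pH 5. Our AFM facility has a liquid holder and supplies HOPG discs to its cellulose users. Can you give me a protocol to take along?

Take your own mica, because your model depends on outlines, and those are what HOPG makes unreliable. On graphite, these oligomers show up as compliant, circular features that the probe tracks poorly. Their height is close to that of the rigid sheets seen on mica, so the thickness would look right even while you fed doubtful perimeters into the model.

Start a day ahead. Adjust an aliquot to about 4 mg/mL with water. Peel the mica to expose a fresh face, add no coating, and distribute 60 µL over about 1 cm². Let it air-dry at room temperature for 16 hours. Although this seems a heavy loading, it is the preparation known to give measurable sheets, and it has not been compared with dilute or always-wet deposition.

At the facility, rinse the surface with deionised water and dislodge droplets with a light carbon dioxide stream. Draw a water-repellent boundary around it with nail polish and wait for that to set. Mount it, then add about 220 µL of 50 mM sodium acetate, pH 5.0. Ask for tapping mode and a probe of roughly 0.25 N/m with a 5 nm radius, operated at low force to avoid shifting particles.

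Leave out clusters of overlapping sheets, and deposit less if they dominate, making the same change for any batch you compare. For each separate sheet, collect several cross-sections. Trace its perimeter only after confirming that forward and backward scans coincide and that the shape is unchanged in another pass. Phase contrast can support rigidity but cannot prove it, owing to adhesion.

The chains stand roughly upright, so 0.5 nm × 6.2 gives 3.1 nm, and the label brings that towards 4 nm. Something 8–10 nm tall may be a double sheet or contain longer chains.

Label your inputs as dimensions after drying and rehydration on mica, since particles in suspension could differ. Support effects have had little quantitative testing, so use one facility disc to see the difference with your own material.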